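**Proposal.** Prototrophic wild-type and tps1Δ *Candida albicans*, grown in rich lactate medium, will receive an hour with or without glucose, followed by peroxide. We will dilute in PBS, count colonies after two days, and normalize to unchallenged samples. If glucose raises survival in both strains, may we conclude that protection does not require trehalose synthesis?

**Review.** The cells undergo a further exposure between challenge and readout. Procedures provoke responses of their own, much as delivering a reporter gene into cotton with bacteria switches on wound genes that can pass for normal regulation. Here that exposure is dilution, and if glucose altered tolerance of it, you could wrongly declare trehalose dispensable.

This mutant loses viability in PBS, apparently through hypoosmotic shock, and normalization cancels the loss only if challenged and unchallenged cells suffer equally. With sorbitol, prototrophic strains and lower peroxide doses together, glucose does not protect it, although the diluent's share in that is unknown. Please use 1 M sorbitol for all washes and dilutions, check 20-minute recovery against growth medium for each treatment, and lower the mutant's dose until both gains and losses are measurable.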